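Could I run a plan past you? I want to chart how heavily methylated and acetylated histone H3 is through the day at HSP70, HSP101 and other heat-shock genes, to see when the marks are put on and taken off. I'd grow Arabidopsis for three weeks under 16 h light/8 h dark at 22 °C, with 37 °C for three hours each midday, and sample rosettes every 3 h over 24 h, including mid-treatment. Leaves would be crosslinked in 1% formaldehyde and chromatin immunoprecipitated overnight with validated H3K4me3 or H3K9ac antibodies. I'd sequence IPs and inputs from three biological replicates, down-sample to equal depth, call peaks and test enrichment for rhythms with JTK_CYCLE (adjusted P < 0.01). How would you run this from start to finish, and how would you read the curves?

I first ask what each IP is being compared with. Input measures available DNA, whereas the IP depends on both how much H3 occupies that DNA and what fraction carries the mark. Occupancy cancels across time only if it stays constant.

Here I expect it to change substantially. At 37 °C, strongly induced genes such as HSP70 and HSP101 lose nucleosomes, then regain them during recovery. If occupancy fell to a third while acetylation per H3 doubled, I would see a one-third drop and wrongly infer deacetylation. Reassembly could then resemble mark deposition. This would recur with each midday treatment, so replicates and JTK_CYCLE could endorse it convincingly.

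Equal depth also assumes similar genome-wide mark totals. I expect that to matter less than local eviction, but foreign spike-in chromatin would check it.

I would therefore add a total H3 IP, using a modification-independent C-terminal antibody. I would grow and sample as planned, ensure points before, during and just after heating, vacuum-crosslink immediately and identically, then quench, sonicate and spike each preparation. I would split it into input, H3, H3K4me3 and H3K9ac, sequence all four, and quantify fixed promoter and gene-body windows.

I would plot H3/input beside mark/H3 and test the latter, inspecting the curves because JTK_CYCLE can miss sharp pulses. A mark falling in step with H3 means nucleosome loss. Changing mark/H3 means net gain or loss per histone, possibly through replacement, and is noisy where H3 is scarce. Without that H3 IP, your curves cannot time marking and removal.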